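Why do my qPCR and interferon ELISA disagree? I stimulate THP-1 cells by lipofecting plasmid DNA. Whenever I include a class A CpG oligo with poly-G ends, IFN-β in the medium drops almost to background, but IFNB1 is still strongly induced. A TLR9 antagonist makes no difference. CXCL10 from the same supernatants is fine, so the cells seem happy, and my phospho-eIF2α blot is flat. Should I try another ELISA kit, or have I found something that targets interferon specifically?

Both assays may be right. Lipofected oligos of this kind can switch off most protein synthesis, independently of TLR9, while CXCL10 escapes. Your cells could be very sick and still secrete it. Flat phospho-eIF2α doesn't exclude this, and neither would flat phospho-S6.

Get a control oligo with the terminal guanines changed to thymines. Run plasmid plus your oligo, plasmid plus the same mass of control, and untreated cells, and check viability in all three.

The experiment that matters most is a polysome profile. Roughly eight hours after transfection, treat with 100 µg/ml cycloheximide, spin cytosolic lysate through a 10–50% sucrose gradient and read it at 254 nm. If the polysome peaks collapse, the shutdown is global.

Then split the gradient into about four fractions and put the same amount of foreign RNA into each before extracting. Run RT-qPCR, work out 2^(Ct_spike − Ct_target), and divide each value by that gene's total over all fractions. If IFNB1 slides toward the light end while CXCL10 moves toward the heavy end, you have selective escape. Stick with the native mRNAs, as CXCL10 UTR reporters may not reproduce it.

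If you can't run gradients, label with 1 µg/ml puromycin for ten minutes at around six hours, blot for it and normalise to a total protein stain. That won't tell you about individual transcripts.

You should also look for interferon stuck in lysates, with brefeldin A as a positive control, and make separate lipid complexes for plasmid and oligo to check delivery. Try adding cycloheximide at different times too. If both cytokines suffer alike, CXCL10 probably isn't just finishing early.

Use several oligo batches, as some also lower interferon mRNA and CXCL10. If you attempt a rescue, track mRNA and puromycin labelling, because caspase inhibitors can restore IFN-β without repairing translation. The sensor and escape mechanism remain unknown. Should translation be normal, turn to secretion, stability and your kit.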